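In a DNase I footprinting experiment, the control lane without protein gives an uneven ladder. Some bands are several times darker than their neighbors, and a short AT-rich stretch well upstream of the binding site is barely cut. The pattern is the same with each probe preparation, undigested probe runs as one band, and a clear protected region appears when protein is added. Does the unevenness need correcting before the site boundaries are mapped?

No, that is what a normal DNase I ladder looks like, and you can go ahead and map the site. The enzyme's cutting rate depends on local minor-groove width and DNA flexibility, so neighboring bands often differ severalfold. AT-rich stretches tend to have a narrow minor groove and are cut poorly. A reproducible pattern from intact probe is just what you want.

Compare each band with the same band in the protein-free lane. Normalize for loading using several bands well outside the footprint, then plot the ratio of intensity with protein to intensity without it at each position. The sequence preference cancels out. Choose a consistent threshold, such as 50% protection, and leave out bands too faint to measure in the control. The upstream AT-rich stretch is simply uninformative and doesn't affect your site.

To assign positions, run a Maxam-Gilbert G+A ladder of the same probe alongside, or a dideoxy ladder made with a primer whose 5′ end matches the labeled end. Chemical cleavage products run slightly ahead of the corresponding DNase I fragments because their 3′ ends differ, so allow for that. If an edge falls where cutting is weak, report it as a range between the last protected band and the first unaffected one.

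For the final figure, map both strands over a few protein concentrations, keeping at least half the probe uncut so that most cleaved molecules are cut only once. Expect the boundaries on the two strands to be staggered by a few bases, and mark any bands that get stronger with protein, since these often reflect DNA distortion. The footprint will also extend several bases beyond the actual contacts because DNase I is bulky. If you later need tighter limits, hydroxyl radical footprinting gives finer resolution.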